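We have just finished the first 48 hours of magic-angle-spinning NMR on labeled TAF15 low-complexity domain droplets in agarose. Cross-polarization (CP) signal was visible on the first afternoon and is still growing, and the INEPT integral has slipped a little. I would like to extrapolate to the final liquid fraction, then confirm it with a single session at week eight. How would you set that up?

I would not extrapolate that dip, because it may reverse. Over weeks, INEPT can exceed its starting intensity and sharpen while solid accumulates, probably because the protein that stays liquid tumbles faster.

Fit your early CP and INEPT slopes independently, without assuming that the first point lacked solid. Replace the single session with one every week or two, and continue after CP flattens, since INEPT may go on rising. Allow about 10% scatter between visits.

At each visit, starting now, record linewidths and the proton and carbon transverse relaxation times, T2H and T2C. Divide the INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are your total transfer delays on each nucleus. That quotient approximately follows the relative amount of mobile protein, whereas a raw gain cannot show that there is more liquid.

Age spare samples too. Check that droplets persist, and run supernatant gels for fragments or a growing intact band, since cleavage and dissolution also narrow lines. Not every lab sees the late rise, so let these measurements decide whether TAF15 shows it.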